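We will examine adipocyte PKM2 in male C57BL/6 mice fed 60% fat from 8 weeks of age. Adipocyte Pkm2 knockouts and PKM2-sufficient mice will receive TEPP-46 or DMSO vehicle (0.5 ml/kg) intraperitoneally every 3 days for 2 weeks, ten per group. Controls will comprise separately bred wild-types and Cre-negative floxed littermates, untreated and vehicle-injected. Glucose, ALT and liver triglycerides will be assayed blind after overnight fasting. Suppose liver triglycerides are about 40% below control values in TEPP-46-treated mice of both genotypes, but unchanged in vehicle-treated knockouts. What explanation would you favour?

I first want to know what separates the treated mice from their controls besides TEPP-46. The control pool mixes injected with uninjected animals, and littermates with separately bred wild-types that may differ in microbiome or background. Could that create a 40% gap? The DMSO dose is roughly 15 to 20 µl per mouse, given about five times, which is modest, and loxP sites are usually close to neutral. Colony differences can shift liver fat more substantially. But the vehicle-treated knockouts share the injections, floxed alleles and breeding background, and they sit at control values. If those factors lowered triglycerides, these mice should show it too. Comparing drug with vehicle within the knockouts cancels all three and still leaves about 40%.

Could the drug be acting on PKM2 left by incomplete deletion? I would confirm loss in isolated adipocytes, since whole fat contains PKM2-rich stromal and immune cells. Still, a small residual population should give a weaker response, and here the response is undiminished.

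I therefore favour a real TEPP-46 effect that does not require adipocyte PKM2, whose loss alone also leaves liver triglycerides unchanged under these conditions. The drug is systemic, so my leading candidate is PKM2 activation in other cells, such as liver macrophages, stellate cells or steatotic hepatocytes. These data cannot separate that from an off-target action or reduced feeding. I would report the comparisons against vehicle-injected littermates, check food intake and body weight, and then test deletion in myeloid cells or hepatocytes to locate the target.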